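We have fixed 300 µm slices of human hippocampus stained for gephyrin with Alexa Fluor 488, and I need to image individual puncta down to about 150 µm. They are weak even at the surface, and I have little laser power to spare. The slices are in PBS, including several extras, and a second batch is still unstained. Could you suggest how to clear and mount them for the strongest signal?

Alexa Fluor 488 is a xanthene dye, and these dyes give less light in iohexol (Histodenz) and related iodinated contrast agents. The higher the iohexol concentration, the greater the loss. Standard RIMS contains roughly 80-88% w/v, so it would sacrifice signal you need, and an antifade probably would not bring it back. Start with OPTIClear, which uses 32% iohexol and reaches a refractive index of 1.47-1.48 with other solutes.

1. Combine 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol (TDE) and 3.2 g iohexol with a little water. Once they dissolve, bring the pH to 7-8 with hydrochloric acid and the volume to 10 mL.
2. Image recognizable fields in your extra slices while they are still in PBS.
3. Place a washed slice in at least three times its volume of OPTIClear, and shake gently at 37 °C for about six hours. Give any other candidate its own slice. Iodine-free 47% TDE is worth including if you also have thin, delipidated material.
4. Mount each slice in its incubation liquid and revisit the fields without altering any settings.
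5. Work out retention as (puncta minus background in medium)/(puncta minus background in PBS). Stay near the surface, because deeper down better transparency can disguise dimming.
6. Check puncta against background at 150 µm, and again after your likely wait for the microscope.
7. Take the brightest medium that works at that depth, and use it with one immersion time throughout. Image promptly, then move slices back to PBS, since prolonged immersion costs signal.

OPTIClear will still be dimmer than buffer. Its advantage for sparse synaptic puncta is inferred from dye tests and other brain staining, which is why your own check matters. For the unstained batch, consider Alexa Fluor 647, which is not a xanthene and avoids much of the tissue's autofluorescence.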